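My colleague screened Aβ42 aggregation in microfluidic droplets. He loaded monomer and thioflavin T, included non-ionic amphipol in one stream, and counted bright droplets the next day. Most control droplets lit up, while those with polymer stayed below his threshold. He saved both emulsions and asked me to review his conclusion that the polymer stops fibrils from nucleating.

A dim droplet may still be full of fibrils. Starting from monomer, Aβ42 can fibrillate extensively in amphipol with little fluorescence, possibly because a polymer coat blocks the dye. Oligomers transferred from detergent into that polymer are also dim, yet remain fibril-free, so counting more droplets settles nothing. He should break both emulsions at the same age and compare several fields by negative-stain electron microscopy, including a polymer-only grid. Plentiful fibrils with amphipol would overturn his conclusion. For now, he can claim only fewer bright droplets.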